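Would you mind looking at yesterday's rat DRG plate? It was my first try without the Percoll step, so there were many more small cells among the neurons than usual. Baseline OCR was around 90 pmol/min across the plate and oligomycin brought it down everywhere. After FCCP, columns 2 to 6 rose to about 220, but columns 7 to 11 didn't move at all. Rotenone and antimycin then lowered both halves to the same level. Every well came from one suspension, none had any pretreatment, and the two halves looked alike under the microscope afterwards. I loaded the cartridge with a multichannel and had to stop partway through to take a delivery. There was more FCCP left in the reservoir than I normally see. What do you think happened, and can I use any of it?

Most likely the FCCP ports for columns 7 to 11 never got loaded. A clean boundary between columns, an interruption and extra FCCP in the reservoir all point to losing your place with the multichannel. Skipping Percoll wouldn't split a single suspension into two halves, and the responses to the other drugs show that those cells were respiring and those injections worked.

To check, compare the leftover volume, if you still have it, with what the missed ports needed, roughly 0.6 to 1 mL for five columns on a 96-well plate. The affected wells should also hold about 20 to 25 µL less medium, though evaporation may have blurred that. Empty ports won't tell you anything now, but liquid still in them would indicate a failed injection.

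Much of the plate is usable:

- All the columns give you basal, ATP-linked and non-mitochondrial respiration, plus proton leak, since none of these requires FCCP.
- Columns 2 to 6 also give you maximal respiration and spare capacity, the latter about 130 pmol/min. Glance at the individual traces first, because empty ports can compromise injection from others in the same series.
- Columns 7 to 11 should be excluded from maximal and spare capacity calculations, with the reason recorded as suspected missed FCCP loading.

Adding FCCP to this plate now won't recover anything, because rotenone and antimycin have blocked the respiratory chain.

The extra small cells are probably satellite glia, Schwann cells and fibroblasts. If this was an overnight adult culture, they likely add little OCR or ECAR beside the much larger neurons, so you may not need Percoll. To check, wash the loosely attached neurons out of a few uncoated sister wells shortly after your next plating and assay what remains alongside mixed wells, scaling for the number of small cells retained. Describe this plate as a mixed DRG culture and don't pool it with your Percoll preparations. If you need to compare with those, restore the gradient next time.

For the next run, keep the same FCCP concentration, since it gave a good response. Use tips from a full box in positions matching the plate columns, so the box keeps your place if you're called away, and check that every port is filled before calibration.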